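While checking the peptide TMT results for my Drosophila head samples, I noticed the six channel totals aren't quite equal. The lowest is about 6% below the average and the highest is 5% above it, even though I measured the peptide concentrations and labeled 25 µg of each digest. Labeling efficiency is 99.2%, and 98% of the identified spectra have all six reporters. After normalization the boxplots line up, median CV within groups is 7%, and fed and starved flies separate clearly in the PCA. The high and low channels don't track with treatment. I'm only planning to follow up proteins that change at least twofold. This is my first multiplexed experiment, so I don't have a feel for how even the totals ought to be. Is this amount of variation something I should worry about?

Those totals are very even, so there is nothing to worry about. Differences of 10 to 20% are routine from peptide assays, pipetting and cleanup, and normalization is there to remove them. Your labeling efficiency, reporter completeness and 7% CV all indicate a good experiment.

Go ahead with the normalized data, pairing your twofold cutoff with a moderated test such as limma at a 5% false discovery rate. If you quantified at the MS2 level, co-isolation tends to shrink ratios, so a well-supported protein just below twofold may also deserve follow-up.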